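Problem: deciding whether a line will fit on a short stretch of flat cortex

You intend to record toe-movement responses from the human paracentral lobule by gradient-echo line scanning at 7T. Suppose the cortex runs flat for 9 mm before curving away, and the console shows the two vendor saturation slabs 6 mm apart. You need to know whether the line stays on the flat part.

Approving the fit from the console understates the line's width. Vendor slabs leave a line broader than their gap, and the excess differs between set-ups.

Acquire phase-encoded FLASH at +6 mm with saturation on and off. Measure the full width at half maximum across the line and the fraction of centre signal retained. If the width exceeds 9 mm, reduce the gap stepwise and remeasure. Each reduction costs signal inside the line, so overlap the slabs only while the centre stays bright enough. Keep the largest gap whose measured width fits the flat stretch.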